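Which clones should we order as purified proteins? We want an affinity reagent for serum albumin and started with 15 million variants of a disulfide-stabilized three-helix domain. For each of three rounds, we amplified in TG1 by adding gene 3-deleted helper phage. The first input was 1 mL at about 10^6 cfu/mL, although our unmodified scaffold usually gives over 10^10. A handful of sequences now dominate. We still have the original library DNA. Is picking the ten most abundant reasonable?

You can test those clones cheaply for binding, but I would repeat the selection before paying for proteins. Your first input held a million particles for 15 million clones, so more than 90% of the library never met albumin. Later rounds cannot restore them, and the winners may partly reflect which clones propagated well.

The gap between library and scaffold points to production. Superinfection needs F-positive cells, whose pili may also admit phagemids encoding harmful variants. Producing in F-negative cells with resident helper can restore yields. The reason is uncertain, since this changes both strain and helper delivery, so confirm the improvement on a small scale.

First, transform DH5alpha with your kanamycin-resistant helper DNA and make that strain electrocompetent. If your saved library is a ligation, electroporate it into TG1, grow without helper and purify the plasmid pool.

Next, electroporate the original pool into the helper-carrying DH5alpha. For evenly represented clones, retention is 1 − exp(−transformants/clones), so 45 million transformants keep roughly 95% of yours. Allow recovery, add ampicillin to 50 µg/mL and kanamycin to 70 µg/mL, and shake overnight at 32°C in a flask without baffles.

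Pellet the bacteria and assay the supernatant on TG1. You want 10^10 to 10^11 cfu/mL on ampicillin, with less than a thousandth as many on kanamycin, which counts packaged helper. Multiplying titer by volume and dividing by library size gives roughly 700 to 7,000 copies per clone in 1 mL. Buffer and block that supernatant and pan with it directly, leaving out PEG precipitation as a precaution against aggregation.

After every round, recover the eluate in TG1, extract plasmids and electroporate the producer strain again. Sequence before and after packaging to spot losses unrelated to selection. Then shortlist clones that enrich over their packaged input and bind albumin above a blank control. Good titers alone do not demonstrate folding or display.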